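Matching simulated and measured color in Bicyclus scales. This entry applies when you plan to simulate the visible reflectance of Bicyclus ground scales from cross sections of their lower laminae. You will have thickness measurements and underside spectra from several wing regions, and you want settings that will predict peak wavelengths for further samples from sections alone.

Most people enter mean thickness into an ideal film calculator and accept its wavelengths. That captures spectral shape, but in Junonia and Precis cover scales, real features can be about 60 nm redder, corresponding to roughly 20 nm of extra thickness. Reports differ between labs, and the extent in ground scales or other genera is unsettled, so check your material.

Take at least twelve section readings across three scales per uniform patch, covering several hues. Simulate index 1.56 in air, averaged over thickness and your illumination cone. Compare mean peak and trough positions, and measure a known film on both instruments.

- **The known film reads wrong.** Repair the measurement and repeat.
- **Differences are small and fall on both sides.** Leave the model alone.
- **Differences keep the same direction.** Fit an offset to your own data, even if error bands overlap, leaving some patches out.

That offset is a starting remedy with unconfirmed accuracy. It identifies neither the cause nor the true thickness, so record both estimates. Use it for further samples only if the omitted patches match better.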